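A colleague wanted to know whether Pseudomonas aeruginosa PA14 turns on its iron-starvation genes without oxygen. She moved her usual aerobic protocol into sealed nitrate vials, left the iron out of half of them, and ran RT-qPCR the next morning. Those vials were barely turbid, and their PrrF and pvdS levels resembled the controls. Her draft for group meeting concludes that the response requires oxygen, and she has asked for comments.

The conclusion does not follow. During nitrate respiration, iron omission nearly stops growth yet hardly induces these transcripts, possibly because the cells are too deprived to respond. Thin cultures, even with low cellular iron, are no evidence of a working starvation condition. Calprotectin, a protein that binds Fe(II), allows growth and strong induction of both when added to replete medium.

She should repeat the experiment with 10 mM nitrate, 5 µM Fe(II), her usual trace metals and 1 mM calcium in every vial. The calcium enables tight metal binding. Half the vials should receive 10 µM calprotectin heterodimer, and the rest should receive matching buffer. She should start at OD600 0.05 from a replete preculture and harvest after about 8 hours at 37°C, looking for growth alongside raised PrrF, feoB and phuR.

Because labs have had mixed outcomes, she should verify the effect at 0, 10 and 20 µM and use the lowest dose that raises PrrF while viable counts climb. Measuring znuA and mntH2 will help flag withholding of other metals.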